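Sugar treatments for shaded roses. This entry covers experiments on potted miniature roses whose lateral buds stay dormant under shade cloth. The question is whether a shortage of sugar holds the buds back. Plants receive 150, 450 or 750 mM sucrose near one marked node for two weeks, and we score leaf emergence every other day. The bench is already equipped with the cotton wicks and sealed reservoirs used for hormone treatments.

1. Use wicks only for 150 mM. From 300 mM upward, sugar can crystallize on cotton despite protection from drying, so a dormant bud might simply be underfed.
2. Keep 450 and 750 mM (154 and 257 g/L), since diluting them would leave high doses untested. Deliver them through the rachis, the central stalk of the leaf at the marked node.
3. Strip that leaf to its two lowest leaflets, cut the rachis tip, and plunge it straight into a supported 1.5 mL tube of solution. Speed limits air entry, and direct immersion eliminates the fibers where crystals form.
4. Top up to keep the cut covered. After seven days, trim 0.5 cm and reimmerse at once to renew the absorbing surface.
5. Pair each route with mannitol at matching osmolarity, and analyze the routes separately, because their wounds differ.
6. Before trusting a negative result, confirm delivery with ¹³C-sucrose and bud responsiveness with 50–500 µM benzylaminopurine by wick. Experience covers only one cultivar, and second-week uptake is unverified, so also weigh tubes against an evaporation blank.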